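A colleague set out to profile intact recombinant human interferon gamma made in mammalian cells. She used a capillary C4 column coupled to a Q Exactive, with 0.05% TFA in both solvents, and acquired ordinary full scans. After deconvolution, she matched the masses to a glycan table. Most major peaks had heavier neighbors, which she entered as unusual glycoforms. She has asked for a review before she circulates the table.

Most people would turn up in-source CID and trust whichever peaks survived. However, TFA adducts can survive even 100 V on Exactive-type instruments, so those neighbors could still be ordinary glycoforms carrying acid.

She should look for m/z offsets of n × 113.993/z, where n is 1 to 3 and z is the charge. She should then rerun with All Ion Fragmentation at the lowest available energy. This activates ions in the nitrogen-filled collision cell and can reduce adducts about tenfold while strengthening the true peaks.

If she can spare some resolution, she should also switch completely to 0.05% difluoroacetic acid, whose own satellites lie at n × 96.002/z. Halving the TFA or mixing the two acids will not clear the adducts.

This advice rests on limited evidence from a related instrument, and in-source CID does work on some setups. Triplicate on/off runs of each setting will show what helps hers and whether sialic acid loss (291.095 Da) increases. Only clean, reproducible peaks belong in the table, labeled as proposed compositions.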